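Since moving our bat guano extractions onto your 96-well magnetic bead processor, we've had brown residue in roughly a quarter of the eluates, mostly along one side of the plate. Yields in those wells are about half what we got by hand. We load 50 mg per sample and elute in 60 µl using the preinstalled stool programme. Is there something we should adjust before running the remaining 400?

Yes, check the alignment first. Residue along one side suggests bead carryover from a poorly seated plate or misaligned magnet, which would also lose DNA between washes.

Stand an affected eluate on a magnet. If it clears, it's beads, and you can use the clear liquid. Reseat the plate and tip comb, confirm the plastics are the specified type, and lengthen bead collection. Resuspend the beads often while dispensing, too.

If the colour stays, it's probably guano carryover. Drop to 25 mg, spin the lysate hard, transfer only supernatant and add a wash. Eluting in 100 µl also helps keep beads submerged.

Before the 400, run one pooled lysate on both sides of a plate. If the same side fails, ask us to service the instrument, and extract urgent samples by hand.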